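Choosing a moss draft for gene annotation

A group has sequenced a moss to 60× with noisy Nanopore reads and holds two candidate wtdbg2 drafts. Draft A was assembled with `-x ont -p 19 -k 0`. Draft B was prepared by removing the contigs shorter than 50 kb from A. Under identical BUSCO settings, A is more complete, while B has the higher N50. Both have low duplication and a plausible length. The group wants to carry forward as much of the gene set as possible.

Every contig in B is also in A, and the decision follows from that.

An assembler finds overlaps through shared seeds, builds a graph from those overlaps, and reads contigs off the graph. Nanopore reads often misstate homopolymer lengths, so compressed and ordinary seeds can match different reads. Two runs seeded in those two ways may consequently break at different sites and recover different genes. In that case, one compares BUSCO identifiers and considers merging.

The possible gain in completeness is roughly U/N, where U counts genes complete only in the weaker draft and N counts all genes searched.

Here there was one overlap search and one graph. A length filter removes sequence and creates none, so any gene intact in B is intact in A, and U is zero. Likewise, every join in B already exists in A. B's N50 is higher simply because short contigs left the calculation.

The ordinary choice by completeness is therefore right. The group should take A, polish it and proceed through its usual quality checks to annotation.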